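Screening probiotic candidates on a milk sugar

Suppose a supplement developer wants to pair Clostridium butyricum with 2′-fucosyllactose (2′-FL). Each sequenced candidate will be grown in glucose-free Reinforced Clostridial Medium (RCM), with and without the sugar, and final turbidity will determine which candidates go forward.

Clostridium perfringens strains that appear negative in RCM consume 2′-FL in yeast-Casitone (YC) medium. Whether C. butyricum behaves likewise is unknown, so retest negatives for 48 h in YC with and without 1% 2′-FL. Measure sugar loss alongside growth, including uninoculated medium and a known user.

If a persistent negative has an intact GH95 fucosidase gene, look for both a secretion signal and a fucosyllactose transporter. Either justifies trying further media. With neither, the enzyme cannot reach the sugar, so drop that candidate from the list of independent users.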